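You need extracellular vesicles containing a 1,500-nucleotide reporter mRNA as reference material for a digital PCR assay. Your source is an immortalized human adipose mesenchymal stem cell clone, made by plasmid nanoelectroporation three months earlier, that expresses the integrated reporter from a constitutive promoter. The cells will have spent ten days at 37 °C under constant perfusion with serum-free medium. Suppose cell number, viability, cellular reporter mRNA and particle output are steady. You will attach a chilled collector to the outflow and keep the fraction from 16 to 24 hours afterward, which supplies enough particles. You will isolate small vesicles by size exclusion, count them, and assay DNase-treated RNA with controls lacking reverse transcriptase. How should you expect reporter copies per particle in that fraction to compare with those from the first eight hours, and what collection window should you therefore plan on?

Nanoelectroporation can provoke a burst of vesicle release and transcript loading, but these cells went through it three months ago. That response and any free plasmid should be long gone. The reporter now comes from an integrated, constitutive gene in a clone, and its steady cellular level argues against ongoing silencing. Adjustment to serum-free medium or to flow could also change vesicle cargo, but the cells have had ten days of both, with stable numbers, viability and particle output.

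Does anything happen to the cells when I attach the collector? It sits on the outflow, so they experience the same temperature, medium and flow as before. Hour zero is simply when I begin keeping what was already leaving. Perfusion has been carrying vesicles away all along, so there is no accumulated stock to enrich the first fraction. Some vesicles may stick to the tubing or degrade in transit, but the path and transit time are the same at hour two as at hour twenty.

After collection, each fraction spans eight hours in the cold, so its vesicles are equally old if I process it on the same schedule. Fresh collector surfaces might adsorb some early particles, but that would mainly reduce yield, with little reason to change copies per particle. Size exclusion discards some material, the counter misses the smallest vesicles, and many counted particles will contain no reporter. These affect the absolute ratio, which may be far below one copy per particle, but they apply equally to both fractions. So does the possibility that a short amplicon detects fragments of the transcript. DNase treatment and the controls lacking reverse transcriptase cover signal from the integrated DNA.

I therefore expect about the same reporter copies per particle in both fractions, within counting and PCR error. Loading has not been measured directly over time, but with nothing changing upstream I am fairly confident. The 16 to 24 hour window supplies enough particles, and I will collect it as planned.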